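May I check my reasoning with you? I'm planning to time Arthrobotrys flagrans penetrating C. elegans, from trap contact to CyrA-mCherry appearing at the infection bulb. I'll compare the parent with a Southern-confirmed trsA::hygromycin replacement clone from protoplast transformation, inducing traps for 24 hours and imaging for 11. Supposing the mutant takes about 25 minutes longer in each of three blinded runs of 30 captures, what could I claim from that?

What my clock records is the moment enough CyrA-mCherry has gathered at the bulb to be visible. That requires penetration, bulb formation, and production and maturation of the reporter. A mutant that entered normally but accumulated reporter more slowly would also look late. With the same reporter inherited from the parent, I have no particular reason to expect this, but the signal would need to be only moderately weaker if it normally builds up slowly. I can check in the same movies by comparing the rise and plateau of fluorescence and, where visible, the time the bulb forms in transmitted light. A similar rise that simply starts later would support delayed entry.

Next I ask what I would see if trsA had no role. I would expect matching times, unless this clone had acquired another change. Protoplasting and transformation can introduce mutations, and a cassette can affect neighbouring genes. The Southern confirms the replacement and, with a cassette probe, tests for extra insertions, but it misses point mutations. Three runs of one clone would all repeat such a defect. Still, that change would have to slow this particular step by 25 minutes. If growth, trap formation and capture are normal, it is considerably less likely than an effect of the gene I deliberately removed.

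So I could claim that the trsA deletion strain takes reproducibly about 25 minutes longer from contact to detectable CyrA-mCherry at the bulb. The likeliest reading is that TrsA contributes to timely penetration or bulb establishment, while being dispensable for entry under these conditions. I would report it that way, noting that it rests on one clone. Restoring the timing by putting trsA back would make the gene assignment firm, although it would not show that TrsA itself acts on the cuticle.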